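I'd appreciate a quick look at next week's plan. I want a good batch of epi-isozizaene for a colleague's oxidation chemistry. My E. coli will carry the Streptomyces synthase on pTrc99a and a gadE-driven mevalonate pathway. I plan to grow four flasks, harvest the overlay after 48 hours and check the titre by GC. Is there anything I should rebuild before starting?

Your plasmids can stay as they are. Moving this synthase to a T7 vector and host matters when the pathway runs from lacUV5, where trc yields about a third as much. Yours runs from the FPP-responsive gadE promoter, and by 48 hours that combination with trc gives epi-isozizaene titres comparable to the lacUV5/T7 system. Select for both plasmids, induce the synthase as usual, and keep the overlay on throughout production. Harvest your four flasks on schedule, measure the titre and pass the batch on.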